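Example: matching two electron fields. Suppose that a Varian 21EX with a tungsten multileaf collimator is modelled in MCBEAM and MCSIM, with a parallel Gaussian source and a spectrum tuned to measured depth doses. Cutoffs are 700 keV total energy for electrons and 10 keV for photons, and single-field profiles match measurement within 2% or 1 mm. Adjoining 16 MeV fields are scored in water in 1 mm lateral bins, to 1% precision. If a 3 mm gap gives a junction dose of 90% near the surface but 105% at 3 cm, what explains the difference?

The junction dose is the sum of two penumbras, and both change with depth. Near the surface they are relatively narrow, so a gap leaves a trough. By 3 cm, multiple scattering has spread the electrons sideways by several millimetres and largely filled it. Symmetric blurring alone would only bring you towards 100%, so the excess needs a little more. If the fields have separate axes, their edges diverge towards each other, by roughly 1.5 to 2 mm each over 3 cm for 10 cm fields. Electrons scattered from the leaves and photon dose from the neighbouring field also add a few percent.

You might wonder whether the parallel source removes that divergence. It describes only the narrow beam entering the treatment head, which the foils then spread, and your matched profiles support the resulting geometry. The transport settings are also too fine to explain the difference. A 700 keV total energy cutoff leaves about 190 keV of kinetic energy, or under half a millimetre of range in water, and 1% noise is small beside a 15-point change. The 1 mm profile tolerance could shift the junction values by several percent, but would tend to move both in the same direction.

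So the difference is real electron transport: the gap is underdosed near the surface, while the broadening, overlapping penumbras fill and slightly overfill it at depth. Narrowing the gap will warm the surface but raise the deeper hot spot, so choose it for the depth of your target.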